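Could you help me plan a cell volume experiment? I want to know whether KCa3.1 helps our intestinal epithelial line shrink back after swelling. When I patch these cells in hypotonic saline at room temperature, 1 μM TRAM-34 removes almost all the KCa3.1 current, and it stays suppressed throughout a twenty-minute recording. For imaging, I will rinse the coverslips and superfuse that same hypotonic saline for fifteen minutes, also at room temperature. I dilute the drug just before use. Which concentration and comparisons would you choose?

Use 1 μM. I would question that choice if you were moving the drug into culture medium, because even serum-free formulations can quickly weaken a blocker that works well on the rig. You would then have to record from cells exposed to the incubated medium to choose a dose. Your imaging uses the solution and temperature you patched in, and it ends sooner than your recordings do, so you already have the relevant evidence.

1. Assign coverslips to TRAM-34 or matched DMSO, and interleave them across several culture days.
2. Collect an isotonic baseline while pretreating for as long as block took to develop in your recordings.
3. Switch to hypotonic saline, keeping the drug or vehicle present.
4. Calculate percentage recovery as 100 × (peak volume − final volume) / (peak volume − baseline volume).
5. Compare the groups, treating independent cultures as your replicates.

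Reduced recovery would support a contribution from KCa3.1. If recovery is unchanged and the estimate is precise, you can reasonably conclude that these cells do not need the channel to shrink back under these conditions.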